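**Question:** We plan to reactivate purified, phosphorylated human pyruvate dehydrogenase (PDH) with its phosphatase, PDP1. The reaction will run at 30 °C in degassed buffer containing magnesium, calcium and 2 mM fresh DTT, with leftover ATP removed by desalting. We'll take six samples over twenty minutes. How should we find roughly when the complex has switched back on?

**Best answer:** Most people would worry about bound kinase putting the phosphate back, but without ATP it can't.

The usual choice is a blot for inhibitory phosphate on the PDHA subunit, which means inferring function from one regulatory mark. Such marks exaggerate recovery whenever something else that the function needs has failed. In peroxide-treated cells, oxidation of three cysteines on the DLAT subunit can lower PDH activity even as the phosphate comes off. Labs differ on this, so people working with stressed cells should check activity.

That second brake needs oxidising conditions, though. Your purified proteins sit in fresh DTT with no oxidant added, so the cysteines stay reduced and phosphate removal is what changes activity.

Go with the blot. Stop each aliquot in hot SDS sample buffer, probe for phosphorylated and total PDHA, and take the time at which their ratio bottoms out.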